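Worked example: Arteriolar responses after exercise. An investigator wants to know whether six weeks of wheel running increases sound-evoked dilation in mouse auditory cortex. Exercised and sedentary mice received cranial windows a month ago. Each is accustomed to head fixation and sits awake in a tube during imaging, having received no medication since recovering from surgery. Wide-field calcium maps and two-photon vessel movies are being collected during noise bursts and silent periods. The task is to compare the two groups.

In experiments of this type, the first thing to establish is what drugs are acting during the recording. Chlorprothixene sedation can nearly abolish arteriolar dilation while sparing wide-field calcium responses. For mice that cannot be awake, about 1% isoflurane without chlorprothixene is therefore preferable, with blunting reported above roughly 1.5%. That advice rests on limited evidence, with mixed results across laboratories, and anyone relying on it should check it in pilot animals.

These mice are awake and unmedicated, and their surgery was a month ago. No sedative is present to suppress the vessels. The standard awake procedure is appropriate, and adding isoflurane would only alter the coupling being measured.

1. Allow each mouse to settle until resting diameter is steady.
2. Locate the sound-responsive region from the calcium map, and distinguish arteries from veins, for example by dual-wavelength intrinsic imaging.
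3. Select arterioles of similar size and depth in both groups. In awake mice, segments 250 µm deeper respond a few tenths of a second earlier.
4. Present 80 dB white noise for 2 seconds per trial, mixing in silent trials. Exclude trials with substantial movement by the same rule in both groups.
5. Use ordinary awake timings, confirming on the first traces that the search window contains the peak and that diameter recovers before the next sound.
6. Calculate percentage dilation from each vessel's trial average as 100 × (peak diameter − baseline diameter) / baseline diameter. Record baseline diameter, onset time and peak time as well.
7. Compare groups with the mouse as the experimental unit.

As routine quality control, confirm that the sedentary animals' responses stand clearly above silent-trial variation. Provided they do, the group difference and its confidence interval can be read at face value. Similar responses in the two groups would give no reason to suspect hidden sedation.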